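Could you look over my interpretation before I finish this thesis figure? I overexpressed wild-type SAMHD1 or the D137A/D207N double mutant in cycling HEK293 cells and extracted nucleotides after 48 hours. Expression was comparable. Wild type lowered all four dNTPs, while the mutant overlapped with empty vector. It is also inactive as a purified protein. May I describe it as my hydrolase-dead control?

Yes, you may. D137A alone would concern me, because mutants with faulty regulation can look dead after purification yet partly drain dNTPs when overexpressed. Your construct also carries D207N, which disables catalysis however well the protein is activated. You already have the appropriate null.

Plot the three groups, show each independent transfection, and report the mutant's difference from both controls with confidence intervals. Labs do not all see the same behavior from SAMHD1 variants, so check that the overlap holds across your replicates. Then keep your label as planned.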